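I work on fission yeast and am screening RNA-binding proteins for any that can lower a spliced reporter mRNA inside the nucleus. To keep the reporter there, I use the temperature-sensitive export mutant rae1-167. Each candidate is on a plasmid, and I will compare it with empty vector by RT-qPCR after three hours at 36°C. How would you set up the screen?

An mRNA held in the nucleus can be depleted by the exosome without any repressor, so real hits may look like empty vector. Combine your export mutation with loss of Rrp6, provided the strain is viable. Use a vector-only time course to find when earlier reporter RNA has mostly cleared yet spliced signal remains plentiful. Score candidates then as 1 − candidate/vector, using spliced RNA normalised to a stable reference. This extrapolates from budding yeast, where labs' findings are mixed, so first test whether removing Rrp6 raises your export-blocked control.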